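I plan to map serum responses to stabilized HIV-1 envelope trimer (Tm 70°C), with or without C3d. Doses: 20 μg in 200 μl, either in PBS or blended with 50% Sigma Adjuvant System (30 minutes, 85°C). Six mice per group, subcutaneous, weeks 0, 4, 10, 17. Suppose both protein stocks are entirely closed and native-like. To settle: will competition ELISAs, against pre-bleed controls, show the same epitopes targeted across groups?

Let's imagine that we finish with clean pre-bleeds and good titres, yet draw the wrong conclusion about epitopes. Where could that start? Pre-bleeds only establish background, and stock quality only describes the protein before formulation. Neither tells us what went into the syringe.

So we look at the blending. Could the oil and detergent open the trimer? Some perturbation is possible, but it would have to affect a sizeable fraction to redirect the response, and stabilized trimers generally tolerate gentle mixing with squalene emulsions. Temperature is the much bigger problem. We are holding the protein 15°C above its melting point for 30 minutes, and Env unfolding is largely irreversible. We should expect most of it to denature or aggregate, probably along with the C3d, while the PBS groups receive intact protein.

Would the ELISA warn us? Not reliably. Denatured Env is still immunogenic, and native trimer on the plate would miss many antibodies to buried surfaces. We could easily credit the altered competition pattern to the adjuvant.

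So no, we should not expect the same epitopes across groups. The heated groups will probably shift towards V3, linear and normally hidden epitopes, losing quaternary specificities, while the PBS groups respond more weakly, largely to the exposed trimer base. We should warm the adjuvant alone to about 40°C, cool it, and add protein at room temperature. Before immunizing, we can confirm that the formulated trimer retains binding to a quaternary antibody such as PGT145 without gaining non-neutralizing V3 antibody binding.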